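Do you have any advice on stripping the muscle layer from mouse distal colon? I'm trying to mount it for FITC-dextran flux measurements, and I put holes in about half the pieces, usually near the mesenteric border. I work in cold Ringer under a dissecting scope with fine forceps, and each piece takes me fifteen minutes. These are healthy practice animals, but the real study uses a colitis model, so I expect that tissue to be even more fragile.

For FITC-dextran flux, I'd skip the stripping. Mouse colon is thin enough to mount full thickness, which is common practice, and stripping inflamed tissue risks creating the very leak you're trying to measure. Absolute flux may be lower, so prepare every group the same way.

Flush gently, trim the fat with scissors and open along the mesenteric border, so the weak strip ends up outside the aperture. Use a small aperture, around 0.1 to 0.3 cm², and mount two or three pieces per mouse promptly. Try 4 kDa FITC-dextran at 1 to 2 mg/mL mucosally, sampling the serosal side every 30 minutes for two hours at 37 °C, protected from light. Track resistance and finish with forskolin to check viability. Colitis itself lowers resistance, so don't apply a healthy-tissue cutoff to exclude pieces.

If you must strip, for example to match earlier data, open it the same way and pin it mucosa down on Sylgard in cold, gassed Ringer. Score the muscle lightly at one end and peel at a shallow angle, holding only the muscle and snipping attachments that resist. Aim for about five minutes, and try a few inflamed pieces before committing. If those tear, use full thickness throughout.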